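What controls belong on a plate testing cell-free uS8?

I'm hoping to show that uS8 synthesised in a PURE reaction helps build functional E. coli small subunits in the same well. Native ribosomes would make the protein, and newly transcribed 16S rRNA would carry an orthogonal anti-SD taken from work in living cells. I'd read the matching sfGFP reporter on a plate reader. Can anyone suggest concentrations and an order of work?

Fluorescence counts sfGFP from every ribosome that translates the reporter, including any wild-type ones. With orthogonal reporters in PURE, results differ between labs: the wild-type contribution runs from undetectable to about 10% of normal expression. A glowing well therefore doesn't prove assembly, and your most important control comes first.

1. Measure leak without engineered rRNA. Use 0.03 µM native 30S and 0.3 µM 50S, and run your orthogonal reporter, a normal-SD reporter and a no-30S blank in triplicate. Subtract the blank and divide the orthogonal reading by the normal one.

2. If your reporter sits at background, keep it once you see signal with matched subunits.

3. If it leaks, one option is to put the complement of the standard strong SD in the reporter and the complement of the anti-SD in your 16S construct. Leak falls roughly fourfold, to near background, with reconstituted E. coli 30S and sfGFP in PUREfrex 2.0. How pairs rank against native subunits is unsettled, so repeat step 1. This pair isn't the brightest and relies heavily on bS1, so include that protein, starting at 0.5 µM. The engineered subunits will also translate other messages, which is fine: you only need wild-type ribosomes to ignore the reporter.

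4. Prepare the assembly mix with the same native subunit concentrations, 2 nM matching sfGFP template and 0.5 µM of each small-subunit protein except uS8. Replace uS8 with 4 nM of its normal-SD template, and make parallel wells without that template.

5. Allow 2 h for uS8 expression, then start rRNA transcription by adding 20 nM engineered 16S template.

6. Read for 4 h at 37 °C. Functional uS8 should lift the curve above the wells lacking its template, so report that difference as your evidence of assembly.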